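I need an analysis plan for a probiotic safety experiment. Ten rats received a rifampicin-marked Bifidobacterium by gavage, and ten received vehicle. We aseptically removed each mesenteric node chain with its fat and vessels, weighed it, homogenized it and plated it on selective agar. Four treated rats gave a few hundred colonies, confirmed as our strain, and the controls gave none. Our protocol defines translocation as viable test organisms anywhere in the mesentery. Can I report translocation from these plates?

Withholding your conclusion until you had microscopy would be a mistake here. Node homogenates mislead when the claim is entry into lymphoid tissue, since bacteria on the capsule or in attached vessels also form colonies. That claim requires counts by compartment across whole stained sections. Your endpoint covers the entire mesentery, however, so an organism in a lymphatic vessel qualifies just as fully as one among T cells. Plating measures what you defined.

For each rat, calculate CFU per gram as colonies × dilution factor × (homogenate volume ÷ plated volume) ÷ tissue mass in grams. Obtain the detection limit by entering one colony at the lowest dilution plated. Show every animal, and mark negative samples as below that limit.

Report incidence as four of ten treated rats and zero of ten controls, with exact binomial confidence intervals. Use Fisher's exact test if your protocol calls for a group comparison. You can state that the viable strain translocated to the mesenteric nodes or associated tissue in four animals at the time sampled.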